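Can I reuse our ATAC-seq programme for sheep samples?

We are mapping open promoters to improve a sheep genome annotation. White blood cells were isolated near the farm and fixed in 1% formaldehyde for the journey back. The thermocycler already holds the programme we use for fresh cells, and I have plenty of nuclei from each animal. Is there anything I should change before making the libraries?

Set the 30-minute tagmentation to 55 °C. The customary 37 °C gives better transcription start site (TSS) enrichment in fresh nuclei, but after formaldehyde the hotter reaction wins, by about half as much again. You will spend more reads on mitochondria and lose a little enhancer coverage, a reasonable trade for promoter annotation.

Support comes from limited human cell work, so first split one sheep sample between both temperatures. For each, divide peak aggregate coverage near known TSSs by coverage 2 kb away, and note the mitochondrial share. Use your chosen setting for every animal.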